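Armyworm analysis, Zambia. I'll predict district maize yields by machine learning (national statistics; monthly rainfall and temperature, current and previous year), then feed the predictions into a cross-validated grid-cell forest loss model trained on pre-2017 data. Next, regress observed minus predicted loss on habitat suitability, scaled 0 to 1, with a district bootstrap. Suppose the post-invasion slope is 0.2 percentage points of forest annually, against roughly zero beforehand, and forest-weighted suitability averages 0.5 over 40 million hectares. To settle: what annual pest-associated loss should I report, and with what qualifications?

The arithmetic is 0.002 × 0.5 × 40 million hectares, or 40,000 hectares annually, but each processing step could add something unintended.

The yield model could run systematically high or low. A stable bias is largely absorbed when the forest model is trained on the same predictions, and a uniform annual error mostly enters the regression intercept. To create this slope, errors would need to change after 2016 and track suitability, which nothing here suggests. Weather-only predictors also largely keep pest damage out of the counterfactual.

Scaling suitability makes zero the reference, so any pest effect in those cells goes uncounted. The district bootstrap accommodates local correlation but cannot remove confounding. The flat earlier slope argues against a standing geographical bias, although a new pressure concentrated in suitable areas, such as charcoal demand, could still contribute.

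Report about 40,000 hectares of additional forest loss per year associated with armyworm suitability, or 0.1% of the forest area, relative to zero suitability. Multiply the slope's bootstrap limits, in percentage points, by 200,000 to obtain the interval in hectares, ideally refitting both models within each resample. State that suitability is a proxy for infestation, the relationship is assumed linear, and causal attribution requires that no concurrent change followed the same geography.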